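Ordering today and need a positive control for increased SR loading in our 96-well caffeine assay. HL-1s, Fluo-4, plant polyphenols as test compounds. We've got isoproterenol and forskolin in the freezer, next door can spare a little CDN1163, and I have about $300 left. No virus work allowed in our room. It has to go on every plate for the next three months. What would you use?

I'd order 10 mg of CDN1163, which should fit your budget, and validate it with the borrowed material while you wait. It activates SERCA directly, avoiding reliance on adrenergic receptors that the norepinephrine in HL-1 medium may desensitize.

1. Make a 10 mM DMSO stock and freeze single-use aliquots at −80 °C. You'll get about 3 mL, ample for three months.
2. Test 1, 3, 10 and 30 µM for 30 minutes and two hours, with matched DMSO at 0.3% or less. Use norepinephrine-free medium from the night before.
3. On the same plate, try 10 µM forskolin for 10 to 15 minutes and 1 µM fresh isoproterenol for five minutes.
4. Inject 10 mM caffeine and score peak ΔF/F0. CDN1163 can markedly slow the decay as the dose rises, possibly by slowing sodium-calcium exchange, which inflates the area without extra loading. Record the pilot for two to three minutes and check half-decay in every well. Choose the lowest dose giving a reproducible peak increase over three days.
5. Run at least four control and four vehicle wells per plate. Use CDN1163 to confirm that the plate responds, but score your polyphenols against vehicle, since slow clearance may inflate its peak too. Include wells pretreated with 1 µM thapsigargin, if available, to confirm that the signal depends on SERCA.

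CDN1163's effect on the peak can be modest, so use forskolin if it separates better from vehicle. It bypasses the receptor, although it also affects calcium entry and release. Isoproterenol is best reserved for testing adrenergic responses.

Polyphenols can fluoresce or quench Fluo-4, so wash them out before reading and include dye-free compound wells.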